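Forty-eight picked phage clones may include no sugar binder, even when a selection for such proteins is working. Each round enriches binders only modestly, possibly because they grip weakly and grow slowly, so the customary three rounds leave rare ones hidden. Any gradual gain can be mistaken for none if the stopping rule comes from faster cases.

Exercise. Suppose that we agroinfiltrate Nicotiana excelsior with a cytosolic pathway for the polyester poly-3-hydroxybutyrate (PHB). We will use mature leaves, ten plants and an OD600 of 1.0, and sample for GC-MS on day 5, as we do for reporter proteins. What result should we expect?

Solution. This plan also imports its endpoint from a quicker process, and so risks stopping short of detection. Days correspond to rounds, and polymer to the scarce binders. Suspect a blank that wrongly condemns the pathway. Unlike phage, however, polymer does not multiply, so no enrichment formula gives the waiting time.

That must come from experience. In the related N. benthamiana, cytosolic PHB can be undetectable on days 3–5, when reporters peak, but quantifiable later, probably through slow accumulation. Re-infiltrate the same areas with fresh cultures on day 5 and harvest on day 13, without cutting short for presumed toxicity. Since this host may differ, keep some day-5 samples and pathway-free controls at both times. If the lag applies, only the late pathway samples should contain measurable PHB.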